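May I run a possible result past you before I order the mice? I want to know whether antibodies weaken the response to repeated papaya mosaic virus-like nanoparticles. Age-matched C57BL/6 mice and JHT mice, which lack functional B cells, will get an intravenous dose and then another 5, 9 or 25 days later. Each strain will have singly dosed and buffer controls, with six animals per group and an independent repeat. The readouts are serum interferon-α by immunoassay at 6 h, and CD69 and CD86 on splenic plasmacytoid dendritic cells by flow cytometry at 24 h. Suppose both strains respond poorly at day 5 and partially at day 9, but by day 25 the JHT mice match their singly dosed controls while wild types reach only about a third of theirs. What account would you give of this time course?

I'd read that as two overlapping processes: an early refractory state that needs no antibodies and wears off, and a later suppression most likely caused by antibodies against the particles.

At day 5, the JHT mice respond poorly despite having no antibodies, so something else must be responsible. Temporary desensitisation of the TLR7 pathway, or a transient loss of responsive plasmacytoid dendritic cells, would fit. Partial recovery in both strains at day 9 suggests that this state is fading, and the JHT result at day 25 shows that it has gone. By then, wild types should have plenty of IgG against such a repetitive particle. That could speed clearance or redirect particles to other phagocytes, reducing both interferon-α and dendritic cell activation.

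I do have to ask whether the difference could come from the missing B cells themselves, since JHT mice also have altered splenic architecture. But each strain is compared with its own singly dosed controls, which accounts for standing differences in particle handling or interferon output. The strains also behave alike at days 5 and 9. A cellular explanation would need B cells to acquire a suppressive effect after the first dose that removes two thirds of the response more than three weeks later, independently of the antibody they are making. That is possible, but much less likely than circulating antibody binding an intravenous particle, and it wouldn't change my reading or the mice I'd order. Transferring day-25 serum into naive mice would be the direct demonstration if you later want one.

So the answer to your question would be yes, at the longer interval. Waiting lets the innate response recover, but by then the wild types have developed an antibody response that holds them to about a third of normal.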